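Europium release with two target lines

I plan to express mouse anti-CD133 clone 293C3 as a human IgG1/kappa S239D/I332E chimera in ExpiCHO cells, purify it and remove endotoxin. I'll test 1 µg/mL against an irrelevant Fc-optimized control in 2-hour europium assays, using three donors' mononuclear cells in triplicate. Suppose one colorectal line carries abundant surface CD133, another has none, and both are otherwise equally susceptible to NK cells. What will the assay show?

Europium release was developed largely on suspension targets such as K562. In its usual form, it relies on cells taking up an ester, trapping the hydrolysed ligand and releasing it when lysed. Colorectal cells have the necessary esterases, but they must be detached and may leak or export the ligand. Spontaneous release would have to approach maximum release to conceal killing. That is unlikely over two hours with healthy cells, and each line's own spontaneous and maximum wells correct for ordinary differences.

The method also assumes that preparation leaves the antigen intact. Harsh proteolysis could trim CD133, but brief, gentle detachment is unlikely to remove enough of an abundant antigen to matter. At roughly 7 nM, the antibody should coat these cells well, and its S239D/I332E Fc engages NK-cell CD16 strongly enough for killing to appear within two hours.

The assay should therefore show clearly greater specific lysis of the CD133-positive line with the chimera than with the irrelevant control, increasing with effector-to-target ratio. The negative line should show the same background natural killing with either antibody, close to that of the positive line with control antibody. The size of the gain will vary with each donor's NK frequency and activity, but its direction should be consistent.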